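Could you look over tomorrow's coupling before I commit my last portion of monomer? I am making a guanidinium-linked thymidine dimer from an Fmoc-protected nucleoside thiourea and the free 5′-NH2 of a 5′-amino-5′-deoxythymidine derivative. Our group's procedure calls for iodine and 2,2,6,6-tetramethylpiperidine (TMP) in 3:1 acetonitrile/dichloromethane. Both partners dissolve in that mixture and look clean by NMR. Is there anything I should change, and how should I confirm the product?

Run the procedure as written. The base becomes a concern when the coupling partner is a secondary amine, such as a morpholino NH. TMP then competes for the carbodiimide that iodine generates, and a large excess of N-ethylmorpholine should take its place. Your 5′-NH2 is a primary amine, which is exactly the kind of partner the TMP procedure works for. Since both compounds dissolve, the solvent can stay too.

1. Dry the starting materials and solvent, because water turns the carbodiimide into a urea.
2. Combine the reagents in your established amounts and order, keeping the normal TMP charge.
3. Follow the reaction by TLC or LC-MS until no thiourea remains.
4. Work up as usual, removing leftover iodine with aqueous thiosulfate, and purify.

Confirm the dimer directly, as loss of starting material alone does not prove coupling. Its neutral mass should equal the sum of the two partners minus 33.99 Da. The urea would lie 15.98 Da below the thiourea, and deprotected dimer would lie 222.07 Da below your target.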